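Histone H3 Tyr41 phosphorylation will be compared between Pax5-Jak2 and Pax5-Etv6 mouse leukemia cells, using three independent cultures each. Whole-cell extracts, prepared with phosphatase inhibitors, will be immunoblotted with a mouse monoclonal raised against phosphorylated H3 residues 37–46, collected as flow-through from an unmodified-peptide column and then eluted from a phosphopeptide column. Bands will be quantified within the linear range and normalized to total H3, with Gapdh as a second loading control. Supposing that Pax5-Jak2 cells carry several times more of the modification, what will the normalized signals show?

The straightforward expectation is a band at about 17 kDa that is several times stronger in Pax5-Jak2 extracts after division by total H3. Each culture will give one normalized value, and the three values per genotype will be compared on a log scale. Total H3 and Gapdh should be similar across equally loaded lanes.

The main thing that could undo this reading is recognition of unmodified H3. Only a small fraction of H3 is likely to carry phosphate on Tyr41, so even modest binding to the unmodified sequence could dominate the band. The signal would then follow total H3, and the normalized ratio would be pulled towards one despite a real difference.

The way this antibody was prepared makes that unlikely. It passed through a column of unmodified peptide and was retained by the phosphopeptide, which is the behaviour required of a phospho-specific reagent. Because it is monoclonal, that behaviour describes essentially the whole preparation. Both columns presented a short peptide, which is also a reasonable model for the denatured H3 on a blot. Any slight residual binding would add similar background to both genotypes, trimming the fold change without reversing it.

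The rest of the design preserves the difference. Phosphatase inhibitors protect the modification during extraction, whole-cell extracts retain the chromatin, and quantification within the linear range keeps signal proportional to amount. Normalizing to total H3 corrects for differences in histone loading.

The straightforward reading therefore holds. Normalized phospho-Tyr41 signal should be several times higher in the Pax5-Jak2 cultures than in the Pax5-Etv6 cultures, and can be read as a greater fraction of H3 carrying the modification. If the Pax5-Etv6 band is too faint to quantify, the increase will be reported as a lower bound.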